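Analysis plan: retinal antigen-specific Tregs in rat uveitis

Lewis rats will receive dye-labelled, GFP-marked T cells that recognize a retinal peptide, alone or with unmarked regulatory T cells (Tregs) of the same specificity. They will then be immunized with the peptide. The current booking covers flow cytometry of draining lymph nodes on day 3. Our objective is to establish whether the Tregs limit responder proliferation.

We will extend sampling to days 3, 4 and 5, adjusted by a responder-only pilot. Absolute responder counts and dye profiles from draining nodes, spleen and eyes will be interpreted jointly. Tregs appear to keep divided cells in the node, so one harvest could show more responders and greater dilution despite suppression.

A nodal excess with deficits elsewhere will suggest retention. Reduced dilution with lower counts across sites and unchanged apoptosis will support suppression. Because retention is inferred from one mouse infection model, we will check for this pattern without assuming it.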